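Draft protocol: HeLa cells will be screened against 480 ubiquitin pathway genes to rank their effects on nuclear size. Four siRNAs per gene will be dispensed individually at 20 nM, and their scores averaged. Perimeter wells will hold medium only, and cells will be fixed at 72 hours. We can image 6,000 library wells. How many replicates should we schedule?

Comments: Edge evaporation is the obvious concern, but the perimeter carries no samples. The replicate count depends more on the decision to measure separately what will be reported together. Each reagent brings a bias that survives repetition, and blending reagents may soften those biases as well as arithmetic does, probably through dilution.

As drafted, three replicates would consume 5,760 wells, leaving almost nothing for exposing off-target hits. Yet pooled siRNAs can rank genes as reproducibly as averaged singles at a quarter of the cost in wells. Experience varies between labs, so confirm this for nuclear size.

1. Pilot both formats with equal replication, comparing each with averaged siRNAs from another vendor.
2. Unless singles are clearly better, pool each gene's four at 5 nM each.
3. Schedule two independent replicates, totalling 960 wells, and stop there if they agree.
4. Normalize within plates, and rank by mean z score.
5. Assign the remaining imaging to new sequences, working down from the top.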